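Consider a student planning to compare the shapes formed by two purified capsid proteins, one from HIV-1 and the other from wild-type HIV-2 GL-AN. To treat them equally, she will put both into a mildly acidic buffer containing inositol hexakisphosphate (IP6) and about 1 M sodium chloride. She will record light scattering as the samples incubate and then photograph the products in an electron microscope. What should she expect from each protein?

A quick reading of this experiment would wrongly label the HIV-2 protein inactive. The HIV-1 sample should assemble, while the GL-AN sample should show little or no assembly even if the protein is sound. Its assembly depends on the anion. Given IP6 and about 1 M sodium or potassium glutamate, it starts within seconds to minutes.

Changing the salt still leaves the question of shape. In glutamate, HIV-2 capsid protein makes mostly spheres below pH 7 and mostly cones and tubes at pH 7–8. The student should therefore proceed as follows.

First, she should adopt the working recipe whole. Each protein is diluted to 200 µM in a final mixture of 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, then kept at 37 °C for one hour. HIV-1 should give mainly cones. HIV-2 should give a broader mixture of cones, tubes and some spheres.

Second, since laboratories do not all obtain the same results, she should test the salt effect herself. One HIV-2 batch is split among 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, with the other conditions unchanged. The first two differ only in their anion. The third tests concentrated NaCl, which sometimes works. An extra glutamate reaction at pH 6.0 shows whether spheres increase.

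Third, she should follow absorbance at 350 nm and image every sample. Disordered aggregates scatter light too, so a rising trace needs confirmation under the microscope.

Finally, she should interpret the set together. Particles in glutamate alone support changing salts. Additional particles in 3 M NaCl mean that chloride works at a higher concentration. Similar speeds and shapes in both 1 M salts make glutamate unnecessary, while failure everywhere points to the preparation or to a recipe that has not transferred.

For her comparison of shapes, she should start both proteins in potassium glutamate at pH 7.0.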